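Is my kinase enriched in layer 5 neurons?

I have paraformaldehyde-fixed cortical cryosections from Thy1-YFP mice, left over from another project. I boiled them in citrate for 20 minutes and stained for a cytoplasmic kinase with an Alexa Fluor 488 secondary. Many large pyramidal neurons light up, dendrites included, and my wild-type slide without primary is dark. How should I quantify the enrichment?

That signal could be entirely YFP. Boiling citrate can quench GFP yet spare YFP and DsRed, which can also withstand lithium borohydride. Your wild-type control cannot reveal this.

Restain the kinase in far-red, and require the signal to vanish in Thy1-YFP sections without primary. The evidence comes from larval zebrafish retina and labs disagree, so check your mice: image unstained sections before and after boiling, at your staining exposure, beside a boiled non-transgenic littermate section. Use 488 only if the reporter drops to that background. Meanwhile, expression in those neurons is undetermined.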